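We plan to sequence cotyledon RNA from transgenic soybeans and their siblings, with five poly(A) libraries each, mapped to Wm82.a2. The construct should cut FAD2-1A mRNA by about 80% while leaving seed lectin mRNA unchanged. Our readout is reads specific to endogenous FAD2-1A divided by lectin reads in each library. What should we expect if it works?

You are counting against a catalogue whose entries aren't all messenger RNAs. Entries fed by the same background material rise and fall together, and can pose as widespread regulation. Wm82.a2 has dozens of ribosomal DNA segments listed as genes, and these can clear standard filters to form a quarter to a third of the hits in one direction, possibly through uneven rRNA carryover. Anyone interpreting a full list needs to count them apart.

To mislead you, though, those reads must enter your answer, as hits or through a library total. Your ratio uses two real mRNAs from the same library. Extra rRNA dilutes both equally and cancels out, even if the ribosomal models differ sharply between groups.

Expect the transgenic ratio to be about one fifth of the sibling ratio. Calculate it for each library and compare the log ratios between groups, with no change to your plan.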